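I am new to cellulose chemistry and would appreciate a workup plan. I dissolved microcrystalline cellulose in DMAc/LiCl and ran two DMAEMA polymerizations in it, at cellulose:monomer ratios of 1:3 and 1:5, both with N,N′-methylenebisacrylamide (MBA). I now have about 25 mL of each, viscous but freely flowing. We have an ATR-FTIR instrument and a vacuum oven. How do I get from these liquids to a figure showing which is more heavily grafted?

What matters most is clarifying the liquids while the cellulose is still dissolved. MBA can tie PDMAEMA into gel particles some 30 µm in diameter without stopping the flow. If you add water first, they become a permanent part of your sample, and the apparent grafting may be ten or more times too high.

Reserve a little of each batch. Mix another 10 mL with 40 mL of water-free DMAc/LiCl (6.6 wt% LiCl), and give it ten minutes in a centrifuge at 1,450 × g. Decant through a 10–16 µm sintered funnel, keeping the pellet. If microscopy still shows particles, dilute more and spin longer.

Now stir the filtrate into 500 mL of deionized water. Leave the solid soaking for five days, with changes on days two and four, and dry it under vacuum to constant weight. Wash and dry the pellets and reserves likewise.

Compare your batches using R = I(1724 cm⁻¹)/I(897 cm⁻¹) from the clarified material. The reserves show what difference clarification made, while an 897 cm⁻¹ band in a pellet warns of lost cellulose. R ranks the samples but cannot establish covalent attachment.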